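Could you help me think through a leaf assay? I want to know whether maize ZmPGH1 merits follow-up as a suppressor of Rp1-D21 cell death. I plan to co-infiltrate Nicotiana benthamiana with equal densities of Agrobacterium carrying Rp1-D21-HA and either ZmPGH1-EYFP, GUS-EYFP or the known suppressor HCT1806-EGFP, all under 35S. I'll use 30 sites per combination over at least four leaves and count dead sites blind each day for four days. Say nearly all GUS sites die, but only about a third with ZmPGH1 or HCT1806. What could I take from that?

I first ask whether the comparison isolates ZmPGH1. Adding a second Agrobacterium strain can dilute delivery or compete for expression, but the GUS-EYFP sites carry the same bacterial load, promoter and fluorescent tag, and nearly all die. Generic co-infiltration effects therefore cannot readily explain a fall from almost 30 dead sites to about 10. HCT1806 shows that the assay can register suppression.

Could ZmPGH1 specifically lower Rp1-D21 accumulation? That is possible, and because cell death has a threshold, a moderate reduction could spare some sites. To be a mere artefact, though, ZmPGH1 would have to impair transient expression substantially more than GUS does, and nothing here suggests that. If it selectively destabilises Rp1-D21, that would itself be an interesting route to suppression. I see this as a question for the follow-up, which the HA tag makes easy to address.

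I also wonder about leaf variation, since age and position affect the response. With the combinations sharing leaves, it is unlikely to produce so large a gap. Daily scoring will help show whether death is merely delayed, although I could only claim protection through day four.

I would take this result as good evidence that ZmPGH1 suppresses Rp1-D21-triggered death in N. benthamiana, to a broadly similar extent as HCT1806, and that it merits follow-up. My next step would be an anti-HA blot from tissue collected before collapse, followed by interaction tests and an unrelated death trigger. Mechanism, specificity and a role in maize would remain to be established.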